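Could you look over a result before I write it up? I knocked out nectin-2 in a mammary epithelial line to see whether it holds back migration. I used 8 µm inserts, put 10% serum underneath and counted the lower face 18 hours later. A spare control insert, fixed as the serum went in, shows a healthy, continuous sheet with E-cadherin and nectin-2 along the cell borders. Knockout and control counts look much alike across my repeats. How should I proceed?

Analyse the counts as they stand. Similar counts can mislead when controls meet the attractant freshly trypsinised or thinly spread, because without junctions they may move as freely as knockouts. That would call for dense seeding and starvation on the membrane first. Your spare insert, however, shows that the junctions were already there when migration began.

Divide each knockout count by its same-day control, and report the geometric mean ratio with a confidence interval across independent repeats. If that interval includes one, say that you detected no effect under these conditions, and state how large an effect it still allows.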